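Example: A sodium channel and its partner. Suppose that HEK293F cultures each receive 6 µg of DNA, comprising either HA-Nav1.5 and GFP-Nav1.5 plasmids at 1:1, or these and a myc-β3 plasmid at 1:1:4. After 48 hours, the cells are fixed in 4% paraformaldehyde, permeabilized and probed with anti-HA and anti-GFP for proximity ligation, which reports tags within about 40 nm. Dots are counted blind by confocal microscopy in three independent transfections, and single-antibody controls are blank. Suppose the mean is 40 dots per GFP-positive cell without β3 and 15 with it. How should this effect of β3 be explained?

I'll imagine being one of these cells. In the first hours I take up complexes from a fixed 6 µg of DNA. Without β3, that mixture contains 3 µg of each channel plasmid, but at 1:1:4 it contains only 1 µg of each. For the next two days I transcribe roughly a third as many channel templates, while β3 also competes for my ribosomes and folding machinery. When the fixative arrives, I probably hold considerably fewer channels, yet I am still green enough to be counted.

Could that shortage account for the whole effect? The dots fall 2.7-fold. If my channels form stable pairs and expression follows dose, I would expect about a threefold fall, to roughly 13 dots. If they meet by chance, the fall could approach ninefold. Expression need not be proportional to dose, and β3 might stabilize channels, but dilution is easily large enough. Blank single-antibody controls say nothing about it.

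I also wonder where my channels are when fixed. Many will still be in the endoplasmic reticulum, and permeabilization exposes them too. β3 could lower that crowding by aiding export, although I don't need this to explain the numbers.

So I would attribute the drop most probably to reduced channel expression, with no evidence yet that β3 separates channels. I would repeat with 1 µg of each channel plasmid in both arms, plus 4 µg of either β3 or an unrelated membrane protein plasmid, and compare dots at matched HA and GFP levels. I expect most of the difference to disappear.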